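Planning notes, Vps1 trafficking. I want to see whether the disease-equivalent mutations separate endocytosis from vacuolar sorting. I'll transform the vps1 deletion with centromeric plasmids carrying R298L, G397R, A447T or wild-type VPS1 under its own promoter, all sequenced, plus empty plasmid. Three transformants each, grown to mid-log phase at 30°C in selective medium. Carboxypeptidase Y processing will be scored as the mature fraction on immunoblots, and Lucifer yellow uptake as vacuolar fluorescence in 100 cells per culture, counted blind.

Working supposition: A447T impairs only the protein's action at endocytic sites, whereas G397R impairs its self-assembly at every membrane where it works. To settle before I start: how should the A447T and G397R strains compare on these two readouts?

Let's draw two routes to the vacuole. Carboxypeptidase Y travels from the Golgi through endosomes and is cleaved on arrival, without needing internalisation at the plasma membrane. Lucifer yellow must first be internalised and then delivered through endosomes. A defect confined to endocytic sites therefore touches only the dye, while a general assembly defect touches both cargoes.

Our strains share a background, vector, promoter and medium, but could they differ in how much Vps1 they contain? A substitution can destabilise a protein despite a correct sequence and native promoter. To mimic selectivity, though, A447T would have to fall into a window where there is enough protein for sorting but too little for endocytosis. That is possible, but nothing here suggests it, and modest plasmid copy variation affects every strain. Low G397R abundance would only reinforce its predicted defects. A Vps1 blot on the same extracts would support the mechanistic interpretation, but this concern doesn't change our prediction.

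We should also ask whether the mature fraction means the same thing in each strain. Sorting mutants secrete much of their precursor, so a cell extract loses part of the denominator, and that loss doesn't cancel against wild type. This will understate the G397R defect. Erasing it would require almost no precursor to remain in the cells, and our empty-plasmid lane shows directly how much range we have. It would not make a normally sorting A447T look defective.

So, under our supposition, A447T should show a wild-type mature fraction with reduced vacuolar Lucifer yellow. G397R should show more precursor, a lower mature fraction and reduced dye accumulation, approaching the empty plasmid if assembly is badly impaired. We should expect partial uptake defects, since endocytosis continues without Vps1, and the two mutants needn't be equally dim. Carboxypeptidase Y is the readout that should clearly separate them.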